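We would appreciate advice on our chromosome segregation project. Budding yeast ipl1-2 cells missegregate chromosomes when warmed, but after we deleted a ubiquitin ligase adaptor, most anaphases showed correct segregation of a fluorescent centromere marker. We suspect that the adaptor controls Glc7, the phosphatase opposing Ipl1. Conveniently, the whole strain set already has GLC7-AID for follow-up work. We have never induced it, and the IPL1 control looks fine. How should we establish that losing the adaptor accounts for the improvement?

Your proposed link to Glc7 is a strong reason to test GLC7-AID as a mutation in its own right. Uninduced degrons sometimes lower protein levels severalfold or more. Less phosphatase could go unnoticed with normal Ipl1 yet rescue a weakened kinase, so a uniform background offers no protection.

Put your effort first into rebuilding the double mutant with native GLC7 and scoring it beside tagged ipl1-2. Expand to eight strains: wild type, each single and the double, with either GLC7 allele. Meanwhile, compare Glc7 amounts in synchronized, uninduced cultures, probing for Glc7 itself so that the untagged protein shows up.

Using independent cultures, take correct segregation in the double minus that in ipl1-2 for each allele. Improvement with native GLC7 establishes the adaptor's contribution. Improvement from the tag alone identifies another suppressor, while a need for both means joint suppression. If Glc7 is reduced, restoring it should undo the tag's share.

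Should the untagged double show no rescue, the adaptor could still be involved. Its other substrates may accumulate and disturb segregation separately, so disable any such route you identify and retest.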